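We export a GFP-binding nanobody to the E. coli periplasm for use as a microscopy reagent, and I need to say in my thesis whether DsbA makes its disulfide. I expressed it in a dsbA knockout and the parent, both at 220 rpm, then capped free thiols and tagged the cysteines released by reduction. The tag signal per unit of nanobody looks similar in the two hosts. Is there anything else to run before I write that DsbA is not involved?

Yes, repeat the comparison with oxygen restricted. During shaking, a protein normally served by DsbA may become oxidized without it quickly enough to look normal at harvest. Equal shaking speeds leave that route open.

Inoculate each host sparsely into screw-cap tubes filled to the brim, seal them, and keep a shaken pair alongside. Include inducer from the outset, if tolerated, so the caps stay on. Track density in duplicates. Before growth plateaus, uncap and immediately pipette 1.8 mL into 200 µL of ice-cold 100% (w/v) TCA. Allow at least 20 minutes on ice, then cap the thiols and tag as before.

Calculate tag per nanobody, and divide parent by knockout separately for tubes and flasks. A consistent ratio of at least 1.5 suggests dependence, while a vanishing band may mean degradation.

Support for this effect is narrow, so measure OmpA too. It should lose far more tag in the sealed knockout than in the shaken one. If your nanobody responds only in tubes, report dependence under oxygen limitation, since it may manage without DsbA in air.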